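About 540 joules of ultrasound per millilitre, in one common setup, turns bacteria into an extract that makes protein well. Double the energy and the extract loses activity, possibly because interfering nucleic acids and debris are released. A warm incubation and another spin then help to repair it.

Chemists can overshoot too. When lysine hydrochloride is added to stop the cross-linker glutaraldehyde, the coloured product appears fastest at a middling dose. A large excess slows it, probably through the accompanying salt. In both cases, useful output climbs with effort and then falls.

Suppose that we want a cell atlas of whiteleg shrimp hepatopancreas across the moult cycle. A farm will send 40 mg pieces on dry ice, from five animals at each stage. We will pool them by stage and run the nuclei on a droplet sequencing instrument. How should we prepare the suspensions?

We must decide how hard to break open material that has already had one harsh treatment. Force added after a job is done buys mostly side effects. Lysis is our sonication or lysine dose, and whole nuclei are our output. Reaching for the usual 0.03% Tween-20 and five to ten minutes of mincing could cost us the atlas. Unlike the bacterial extract, ruptured nuclei cannot be repaired afterwards.

Neither comparison says where our optimum lies. That comes from qualitative experience with this organ: thawing in salt-Tris buffer releases the nuclei, and Tween can make them unusable, probably because nothing shields them. So omit it. Thaw each piece in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Mince for a minute and pipette for a minute. Remove debris with a 40 µm strainer followed by a 20 µm one, then wash with RNase inhibitor present.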